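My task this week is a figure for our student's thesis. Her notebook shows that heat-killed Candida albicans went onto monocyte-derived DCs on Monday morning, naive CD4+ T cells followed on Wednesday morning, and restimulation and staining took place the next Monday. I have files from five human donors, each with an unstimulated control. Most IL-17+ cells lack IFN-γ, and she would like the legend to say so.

Monday to Wednesday gives the DCs two days of priming. I would question the phenotype if T cells had gone in within hours, ahead of TGF-β activation, since that favors IFN-γ co-production. Her schedule allowed ample time, so the straightforward reading holds.

I'll draw one panel pairing each donor's IL-17+ frequency with its control, and another showing the percentage of IL-17+ cells that express IFN-γ. The legend will say that DCs primed with killed Candida for 48 h induced predominantly IFN-γ-negative TH17 cells.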